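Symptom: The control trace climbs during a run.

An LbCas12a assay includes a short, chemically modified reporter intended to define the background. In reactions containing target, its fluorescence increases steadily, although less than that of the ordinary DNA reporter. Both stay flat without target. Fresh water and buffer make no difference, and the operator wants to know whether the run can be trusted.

A modification that resists other nucleases does not necessarily resist activated LbCas12a. Reporters bearing 2′-O-methyl or phosphorothioate throughout still get cut, so this pattern probably reflects true activity. Subtracting the trace would remove real signal.

**Remedy.** Read the DNA reporter against its own no-target wells. For future runs, obtain a control with locked nucleic acid (LNA) at every nucleotide. A partly LNA strand can slow or relocate cleavage but may leak over hours.

**Verification.** Reports are few and do not all agree, so test the replacement yourself.

1. Challenge 200 nM reporter at 37 °C with 50 nM each of enzyme and guide, with and without 20 nM target. Run plain DNA separately, and exceed your usual duration.
2. Compute (F − F0)/(Fmax − F0) from the signals with target (F), without target (F0), and from equimolar, identically labeled, fully digested DNA (Fmax). Accept only noise around zero while DNA rises strongly.
3. Stop timed samples of a 500 nM reporter reaction at 65 °C for 10 minutes. Require only full-length material on a 20 percent polyacrylamide, 8 M urea gel.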